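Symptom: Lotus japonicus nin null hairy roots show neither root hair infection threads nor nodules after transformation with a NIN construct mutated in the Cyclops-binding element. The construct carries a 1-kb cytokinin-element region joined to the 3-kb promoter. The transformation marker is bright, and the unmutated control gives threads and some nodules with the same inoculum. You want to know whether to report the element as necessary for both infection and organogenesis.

A promoter mutation's apparent effect depends on how much support the enhancer fragment provides. The 1-kb region rescues nodulation only partly, so losing the Cyclops-binding element can abolish nodules that a longer region would sustain. Rebuild both constructs with about 5 kb: the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. Score threads, total nodules and infected nodules separately. Expect better control rescue, and expect the mutated version to form nodules while still lacking root hair threads. This size rests on limited hairy root evidence, so check your control against wild type.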